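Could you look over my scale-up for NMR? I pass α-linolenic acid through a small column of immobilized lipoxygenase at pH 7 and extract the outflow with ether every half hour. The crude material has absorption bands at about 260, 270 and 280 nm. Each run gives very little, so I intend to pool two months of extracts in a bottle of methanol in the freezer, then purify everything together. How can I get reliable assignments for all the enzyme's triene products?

Collect the batches in dry acetonitrile, and put just one small comparison portion in methanol. Your spectrum could belong partly to the 15,16-epoxytriene. Although its relative leukotriene A4 lasts only seconds in buffer, this epoxide appears to survive both 30 minutes near neutrality and ether extraction. In your pooling bottle, it would slowly become equal amounts of two 9-methoxy-16-hydroxy diastereomers. You could then obtain excellent NMR spectra of compounds your enzyme never made.

Use as little acid as possible, dry each extract and evaporate it unheated. Keep it under argon at −80°C in an amber vial with a PTFE-lined cap. During purification, limit contact with methanol and acidic aqueous eluents, and avoid deuterated methanol for any suspected epoxide fraction.

Follow the comparison portion by HPLC and confirm new peaks by GC/MS. Twin methoxy peaks that grow there but are missing in acetonitrile point to extracted epoxide. This reasoning rests on one enzyme system, and protection by acetonitrile is unproven, so check your first stored batch against a fresh one before pooling more.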